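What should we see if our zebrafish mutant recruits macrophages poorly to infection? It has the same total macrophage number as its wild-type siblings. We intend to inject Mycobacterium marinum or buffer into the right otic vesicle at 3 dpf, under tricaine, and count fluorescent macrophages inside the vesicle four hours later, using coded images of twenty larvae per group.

A simple shortage of cells would be most people's first concern, but your matching totals dispose of that.

The other thing to consider is that you are scoring arrival within a walled space. This misleads when attracted cells remain on the outside, because good and poor responders then both score low. It happens in the ear at 4 dpf, when macrophages enter less readily and collect in the adjacent tissue, which must then be counted too. Your larvae, however, will be at 3 dpf, an age at which the four-hour interior count works and can reveal recruitment defects.

Go ahead with the vesicle wall as your boundary. Expect infected wild types to have more macrophages inside than their buffer controls, and expect a smaller rise in the mutant if your hypothesis is right. For each genotype, subtract the mean buffer count from the mean infected count, and compare those two net values.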